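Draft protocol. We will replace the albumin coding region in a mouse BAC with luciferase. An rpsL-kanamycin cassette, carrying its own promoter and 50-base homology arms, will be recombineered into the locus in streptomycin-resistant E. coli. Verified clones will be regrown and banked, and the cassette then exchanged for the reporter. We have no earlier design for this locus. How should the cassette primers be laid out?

Comments. The draft leaves open which way a temporary part will face. That looks arbitrary, since the part drives its own expression and is later discarded. But a construct has to be copied by living cells at every stage, and an arrangement that leaves no trace in the product can still decide whether an intermediate survives.

Here that intermediate is the clone to be banked. At the human transthyretin locus, this cassette gives no stable intermediate when it follows the gene, but does when reversed. The cause is unknown, and one locus cannot tell us what mouse albumin prefers. A single design could leave you with nothing to exchange, so build both.

1. Take U as the 50 sense-strand bases before the start codon and D as the 50 after the stop. Read the cassette from its promoter end.
2. For the opposite orientation, order U followed by the reverse complement of the cassette's last 24 bases, and the reverse complement of D followed by its first 24.
3. Swap the cassette-binding segments for the same-direction pair, and recombineer both in parallel.
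4. Screen both junctions by PCR, retransform verified DNA, and continue with whichever orientation keeps its expected digest and streptomycin sensitivity after regrowth.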